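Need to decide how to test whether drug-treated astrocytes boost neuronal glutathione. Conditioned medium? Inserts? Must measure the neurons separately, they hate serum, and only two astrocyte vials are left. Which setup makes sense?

I'd use inserts, with neurons on the plate and astrocytes above, all in serum-free neuronal medium. Astrocytes release glutathione that is broken down into precursors for neurons, and inserts keep that supply continuous while letting you lyse the neurons separately. Thiols oxidize in conditioned medium, so a negative result there is harder to interpret.

Thaw one vial, expand it in its usual medium and bank early-passage aliquots if the cells proliferate. Keep the second in reserve. Seed about 20,000 to 30,000 astrocytes per coated 0.4 µm insert in a separate 24-well plate. Once they are nearly confluent, rinse and switch to neuronal medium for 48 hours. Use an antioxidant-free supplement during the experiment if the neurons tolerate it, since standard B-27 contains glutathione.

If your drug acts through Nrf2, start with Neurobasal as the base, because Advanced DMEM/F12 can raise basal Nrf2 in human astrocytes enough to mask an activator. Your cells may differ, so first compare NQO1 with and without drug in a few astrocyte wells in maintenance and neuronal medium. You want a similar baseline and preserved induction.

Treat the astrocytes for 24 hours, wash both sides of the membrane three times, and move the inserts over the neurons for another 24 hours. Then remove them, rinse the neurons quickly and assay immediately with a sensitive luminescent kit such as GSH-Glo. Normalize to cell counts in sister wells so that better survival doesn't masquerade as more glutathione per cell.

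Compare drug-treated astrocytes, vehicle-treated astrocytes, neurons alone and directly treated neurons. Add a cell-free insert that was drugged and washed identically to check carryover from the plastic. Start with three or four wells each, aiming for three independent runs. Measure glutathione in the removed astrocytes too, because if it hasn't risen, dose and timing are the first things to revisit.

Conditioned medium is better if the astrocytes won't expand or you need many doses, as one culture yields several collections. Treat, wash, condition neuronal medium for 24 hours, spin it and transfer it fresh as a half-medium change. If the astrocytes respond but neither format shifts the neurons, try direct co-culture with monochlorobimane imaging, which allows close contact but is only semiquantitative.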